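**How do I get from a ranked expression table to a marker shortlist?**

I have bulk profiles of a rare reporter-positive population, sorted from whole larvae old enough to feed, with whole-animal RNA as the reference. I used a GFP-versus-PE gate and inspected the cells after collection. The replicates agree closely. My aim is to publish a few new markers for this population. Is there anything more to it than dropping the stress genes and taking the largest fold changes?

**Best answer**

Taking the top rows could lead you to publish pancreatic enzymes as markers of your cells. Digestive cells can enter the gate through autofluorescence or weak reporter activity. Either way they look fluorescent, and they return in every replicate.

A few are enough. A gene confined to one cell type scores about (s·x + b)/(r·x + b), with s that type's share of sorted RNA, r its share of reference RNA, x its expression level in those cells, and b the background. Enzyme transcripts are so plentiful that b hardly matters, so hypothetical shares of 6% and 0.2% give nearly 30-fold. A modest true marker gets pulled towards one. This does not happen in every sort, so check yours.

1. Put reporter-negative siblings through your gate. Their positive-event rate over the transgenic rate estimates the autofluorescent fraction. Narrow the gate if it is substantial.
2. Look for dim reporter signal in the viscera, and assay a trial sort for trypsin, elastase and chymotrypsinogen by qPCR. If they are enriched, cut away the viscera or add a second label. These first two steps rest on reasoning alone, so assay again afterwards.
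3. Write the tissue of origin beside each leading gene. A run of one organ's products suggests co-sorting, and genes that rise and fall with it across replicates are suspect too.
4. Find your established, tissue-restricted markers and let their ranks set the search depth. This matters most for your shortlist, because good candidates may sit a hundred or more places down. A low ratio for a broadly expressed gene does not mean your cells lack it.
5. Test candidates throughout that range by in situ hybridization in intact animals, expecting only a minority to prove specific. Running qPCR on the sorted material would just measure the same mixture again. Check stress-like candidates too, since a real marker can resemble an immediate-early gene.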